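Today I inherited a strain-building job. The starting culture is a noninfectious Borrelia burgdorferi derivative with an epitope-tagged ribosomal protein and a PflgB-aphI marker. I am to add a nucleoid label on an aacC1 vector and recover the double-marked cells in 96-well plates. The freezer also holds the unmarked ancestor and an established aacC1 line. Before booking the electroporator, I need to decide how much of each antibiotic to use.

Most people would combine the standard doses, 200 µg/mL kanamycin and 40 µg/mL gentamicin. That could fill my plates with unchanged parent. Its aphI cassette can push the gentamicin minimum inhibitory concentration (MIC) to around 80 µg/mL, four times the usual value. Kanamycin can stay at 200, but I need at least 80 for gentamicin.

That figure may vary by background, so I'll first run my starting culture and both freezer strains through duplicate doubling concentrations from 10 to 640 µg/mL. I'll mix 100 µL of cells at 20,000/mL with an equal volume of double-strength drug and incubate at 34°C in 5% CO2. On day four or later, I'll check at least five dark-field views per well, then read the color several days afterward. My MIC is the lowest dose with no motile cells and no change from red.

If the parent needs 80, I'll try 160, provided the aacC1 line tolerates much more. That cushion is unproven, so equally seeded no-DNA wells will accompany the entire selection, and every candidate will get a PCR check.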